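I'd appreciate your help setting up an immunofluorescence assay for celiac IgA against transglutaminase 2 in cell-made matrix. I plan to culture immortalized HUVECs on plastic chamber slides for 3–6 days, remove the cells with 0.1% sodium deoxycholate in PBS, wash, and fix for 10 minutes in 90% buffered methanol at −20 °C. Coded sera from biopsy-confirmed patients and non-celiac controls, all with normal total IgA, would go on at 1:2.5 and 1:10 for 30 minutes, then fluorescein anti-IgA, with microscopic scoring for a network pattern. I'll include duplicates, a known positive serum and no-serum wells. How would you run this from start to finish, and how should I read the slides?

Let's follow the antigen. HUVECs make abundant transglutaminase 2 (TG2) and deposit some on fibronectin fibrils. Could deoxycholate strip it? Our 0.1% is about 2.4 mM, around where micelles begin forming, whereas assembled fibronectin withstands 2%, twenty times more. TG2 binds fibronectin tightly, and we would have to lose most of it to lose the pattern, which is unlikely with brief extraction. Celiac epitopes are conformational, so we might also question methanol, but ten cold minutes without crosslinking should leave enough recognizable antigen.

Could concentrated serum swamp the signal? With total IgA at roughly 2 mg/mL, we apply 0.8 or 0.2 mg/mL. If roughly 0.1–1% is specific, even 1:10 supplies about 1–10 nM, enough for useful binding in 30 minutes. The 1:2.5 wells help with weak sera, while 1:10 reduces haze.

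So we can run this as planned. We grow the cells to confluence, favoring days five to six for denser matrix, rinse, and add deoxycholate in calcium- and magnesium-free PBS. We watch until the cell bodies disappear, roughly five to ten minutes, wash gently three times, fix as you describe, and return to PBS. We apply sera for 30 minutes in a humid chamber at room temperature, wash three times, and add fluorescein anti-IgA for 30 minutes in the dark. Then we wash, mount in aqueous antifade, and view through the coverslip.

We read the controls first: the known positive should show a fine, branching green network, and no-serum wells should show none. With the same settings, we score distinct fibrils at either dilution as positive, and diffuse glow, specks or cell remnants as negative. We repeat discordant duplicates and wells where the matrix has lifted. We should see networks with untreated celiac sera and none with controls, although patients already avoiding gluten may be negative.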